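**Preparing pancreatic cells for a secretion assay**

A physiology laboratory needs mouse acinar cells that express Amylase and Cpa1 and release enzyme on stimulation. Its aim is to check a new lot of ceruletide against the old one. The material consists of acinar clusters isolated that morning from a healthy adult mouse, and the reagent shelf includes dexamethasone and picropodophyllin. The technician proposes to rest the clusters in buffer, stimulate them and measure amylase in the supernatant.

The usual approach is to assay the cells as they are, and its weakness is that it assumes they still have an acinar identity. That assumption fails after expansion into duct-like organoids. Such cultures need 10 µM dexamethasone and 0.2 µM picropodophyllin in differentiation medium for days 0–4, followed by four days without either, because continued exposure blunts enzyme induction.

These clusters, however, were isolated that morning. They have no lost program to restore and need no pulse, so the technician's plan is correct. Adding dexamethasone as a precaution is unwarranted, since it reduces Ptf1a in fresh acini.

Let the clusters recover in oxygenated physiological buffer at 37 °C, then divide them evenly. Expose replicate portions to matching dilution series of the two ceruletide lots for about 30 minutes, including unstimulated controls. Separate the supernatant, lyse the cells and measure amylase activity in both fractions. Calculate percentage release as 100 × supernatant activity / (supernatant activity + cellular activity). Subtract basal release and compare the two dose-response curves.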